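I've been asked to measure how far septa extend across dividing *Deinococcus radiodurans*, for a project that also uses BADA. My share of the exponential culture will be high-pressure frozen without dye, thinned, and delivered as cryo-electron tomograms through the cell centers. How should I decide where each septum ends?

Dehydration shrinkage would be the usual concern in electron microscopy, but these cells stay frozen and hydrated.

I will be treating the end of a visible signal as the end of a structure. That can mislead when visibility depends on incorporating a probe, because anything that fails to take it up disappears. In live cells of this species, a 30-minute BADA pulse leaves growing septa essentially unlabeled, for unknown reasons, and finding them takes a membrane counterstain.

My images involve no incorporation, however. Their contrast comes from electrons scattered by the cell's own material, so a septum appears whether or not it would accept a dye. Ordinary tracing will do. I'll follow both sides of each new septum, one from the outer wall and one from the previous septum, to their leading edges in a central slice that crosses both, and report total ingrowth as a fraction of cell width.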